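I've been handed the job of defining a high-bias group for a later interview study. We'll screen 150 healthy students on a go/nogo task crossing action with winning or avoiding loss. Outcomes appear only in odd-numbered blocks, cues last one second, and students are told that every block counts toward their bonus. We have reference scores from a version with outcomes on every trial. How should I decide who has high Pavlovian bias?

Most colleagues would ask whether students have any reason to try when nothing is shown, but they know the bonus depends on every block.

The harder issue is borrowing a yardstick from a procedure that tells people more than ours does. What people can see of their results can shape their choices, so a threshold carried between procedures may turn a response to the procedure into an apparent personal trait.

In our even blocks, I should expect pressing to drop chiefly for loss cues. That widens both halves of the bias score. With all blocks pooled, ordinary students could cross the reference threshold, and their good accuracy would give me no warning.

Hiding feedback can raise measured bias by something like 40% while overall performance improves, though that figure is too uncertain to use as a correction. I'll calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) separately for each block type, and set only the feedback score against the reference. The other score will be reported with its four component accuracies. I won't call a large jump Pavlovian susceptibility, because it might come from feeling less in control or merely from pressing more warily.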